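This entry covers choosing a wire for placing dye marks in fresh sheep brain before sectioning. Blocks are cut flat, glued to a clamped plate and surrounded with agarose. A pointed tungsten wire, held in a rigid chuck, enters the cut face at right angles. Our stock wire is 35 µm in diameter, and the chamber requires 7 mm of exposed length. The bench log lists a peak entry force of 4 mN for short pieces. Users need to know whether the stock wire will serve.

1. Inspect the target, because tip support determines the effective length factor K. Intact ganglia and nerves can turn or deflect a point along their curved sheaths, so they warrant K = 2. A flat, glued block entered squarely holds the point in place. Use the customary K = 0.7.

2. Confirm that the logged force came from pieces that stayed straight. Flimsy pieces record only easy entries and understate the load.

3. Calculate I = πd⁴/64, since the section is round. A diameter of 35 µm gives 7.4 × 10⁻²⁰ m⁴.

4. Calculate the buckling load as π²EI/(KL)², using the entire exposed length because none of it is supported before entry. With E = 400 GPa and L = 7 mm, this is about 12 mN.

5. Compare that load with the entry force, leaving room for differences between blocks and wires. The margin is about threefold, so use the stock wire.

6. Watch the first insertion under magnification, because a kinked wire or loose chuck can cause bowing. If the wire enters straight, continue marking.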